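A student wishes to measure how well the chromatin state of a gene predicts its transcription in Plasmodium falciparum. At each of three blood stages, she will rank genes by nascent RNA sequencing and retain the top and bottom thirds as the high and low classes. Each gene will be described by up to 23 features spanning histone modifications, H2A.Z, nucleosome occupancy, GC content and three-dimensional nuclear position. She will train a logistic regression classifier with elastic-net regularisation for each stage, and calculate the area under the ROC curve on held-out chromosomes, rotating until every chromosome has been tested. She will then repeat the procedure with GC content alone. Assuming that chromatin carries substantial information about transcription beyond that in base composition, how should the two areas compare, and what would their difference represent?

The full model should give a clearly larger area than GC content alone at each stage. The difference represents the extra ability to distinguish high from low genes that chromatin features provide beyond base composition.

Each area is the probability that a randomly chosen high gene scores above a randomly chosen low gene. GC content may exceed the chance value of 0.5 by itself, but it is fixed across stages, whereas chromatin can follow changing activity. Because both models include GC and are tested on the same held-out chromosomes, the gain cannot be explained by simply fitting more variables.

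Could a linear classifier miss the signal? That would require chromatin to act mainly through interactions or U-shaped relationships. The main expected effects run in one direction, with acetylation accompanying activity and H3K9me3 accompanying silence, and discarding the middle third makes these easier to separate. A flexible model might add a little, but is unlikely to alter the comparison. The gain measures predictive information, whether chromatin causes transcription or follows it.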